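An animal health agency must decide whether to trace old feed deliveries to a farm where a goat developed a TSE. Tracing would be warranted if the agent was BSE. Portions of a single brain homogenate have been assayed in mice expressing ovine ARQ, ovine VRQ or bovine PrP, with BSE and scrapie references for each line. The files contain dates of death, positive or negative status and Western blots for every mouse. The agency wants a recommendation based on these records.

The recommendation depends on identifying the agent, so begin with how a band arises. PrPSc in a mouse brain is made from that mouse's PrP, and its pattern reflects both agent and recipient. BSE can therefore give 21K in some ARQ mice, although another line with the same sequence gives only 19K. Scrapie can give 19K, probably because some hosts select a minor CH1641-like component. Band size alone cannot identify the source.

Host dependence also supplies the remedy. Because every line received the same homogenate, differences between lines reflect how readily the agent transmits to each. Easy transmission shows up as more positive animals and shorter survival, so combine the two:

Efficiency = (positive mice / evaluable mice) × survival score.

Negative mice lost before day 100 had little chance to become positive and are not evaluable. Score the mean survival of positives as 1.00 below 200 days, 0.83 at 200–299, 0.67 at 300–399, 0.50 at 400–499, 0.33 at 500–599 and 0.17 beyond that.

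BSE transmits readily to ARQ and bovine mice but much less efficiently to VRQ mice. The decisive flag is therefore a VRQ efficiency below both others.

Since individual recipients vary, next type every positive brain and count 19K, 21K and mixed patterns against that line's references. Any 19K keeps BSE open until the comparisons are complete. In bovine mice, mostly diglycosylated PrPSc supports BSE, while much less glycosylated 19K supports scrapie. Wild-type RIII mice, if available, should give 19K for BSE and 21K for scrapie.

Recommend tracing when profile and blots indicate BSE, and report BSE excluded only when both indicate scrapie. Conflict or poor transmission in all lines leaves the question unresolved.

This reasoning rests on very little BSE material and is untested on mixtures. Low titre can also distort the profile. Confirm that the references show the expected contrast before advising the agency.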